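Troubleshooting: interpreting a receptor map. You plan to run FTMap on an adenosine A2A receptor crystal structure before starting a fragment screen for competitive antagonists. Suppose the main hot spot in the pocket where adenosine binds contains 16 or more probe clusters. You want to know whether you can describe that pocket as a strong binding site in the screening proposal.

You can. The trouble with the 16-cluster threshold in GPCRs concerns real allosteric pockets that score too low and get discarded. Those are better shortlisted by a top-three position in FTMap or FTSite. Your case involves the orthosteric pocket and a count that meets the threshold, so nothing is being wrongly rejected. Low counts at other sites do not weaken a high count here. Confirm that the hot spot lies in the adenosine cavity, report it as a strong binding site, and proceed with the fragment screen.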